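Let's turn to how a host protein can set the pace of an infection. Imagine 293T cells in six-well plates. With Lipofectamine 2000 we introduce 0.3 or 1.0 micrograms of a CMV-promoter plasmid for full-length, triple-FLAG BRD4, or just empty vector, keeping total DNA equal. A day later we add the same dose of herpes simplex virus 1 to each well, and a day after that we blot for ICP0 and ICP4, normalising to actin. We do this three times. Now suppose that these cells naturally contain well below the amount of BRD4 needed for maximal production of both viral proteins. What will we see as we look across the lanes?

If BRD4 is limiting, as you suppose, adding more should raise production of both viral proteins, provided the extra protein is functional and present in the infected cells.

My first question would be whether such a large, tagged protein is made well and reaches the nucleus. To hide the effect, expression would have to add very little to the endogenous pool. That is unlikely here, because 293T cells transfect efficiently, drive the CMV promoter strongly and have a day to accumulate protein before infection. Full-length BRD4 keeps its nuclear localisation signals, and a small FLAG tag is unlikely to disturb them. Untransfected cells will dilute the increase somewhat, but won't erase it.

I would also consider whether the response could level off, either because BRD4 becomes sufficient or because infection is well advanced by 24 hours. That could narrow the gap between the two doses. However, your cells start well below the BRD4 level needed for maximal production, and the blot measures accumulated protein, so there is little reason to expect the difference from empty vector to disappear.

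Across the lanes, you should see ICP0 and ICP4 weakest with empty vector, stronger with 0.3 micrograms and most likely strongest with 1.0 microgram, while actin stays roughly even. The rise needn't be proportional to plasmid dose or identical for the two proteins. If you also probe for FLAG, that band should be absent from the control and increase with dose.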